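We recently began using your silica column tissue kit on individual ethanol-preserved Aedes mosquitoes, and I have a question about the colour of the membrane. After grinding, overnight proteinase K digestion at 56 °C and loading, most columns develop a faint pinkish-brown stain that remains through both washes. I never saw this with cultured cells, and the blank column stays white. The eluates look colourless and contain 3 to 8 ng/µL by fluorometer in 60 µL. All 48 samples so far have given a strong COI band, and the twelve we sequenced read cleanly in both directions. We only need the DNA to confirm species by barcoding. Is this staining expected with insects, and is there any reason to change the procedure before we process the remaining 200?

Yes, faint staining is expected with whole insects, and there is no reason to change your procedure. The colour is almost certainly mosquito pigment, mainly from the eyes, which is released during digestion and sticks to the membrane. That explains why your cultured cells and blank leave it white.

Insect pigments can inhibit PCR if enough reaches the eluate, but colourless eluates, 48 strong bands and twelve clean sequences show that this isn't affecting your work. Your total yield of 180 to 480 ng is reasonable for one mosquito and ample for barcoding.

For the remaining 200, only routine precautions are needed:

- Let the storage ethanol evaporate from each specimen before grinding, so that digestion stays efficient.
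- Keep including an extraction blank with each batch, and use a clean pestle for each mosquito, since COI primers readily amplify carryover.
- Store the eluates at −20 °C so that you can repeat any doubtful identification.

If an occasional sample fails to amplify, rerun it both neat and diluted 1:10. A band from the dilution alone indicates inhibition, and you can simply sequence that product. There is no need to add washes or remove heads for the rest of the set.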